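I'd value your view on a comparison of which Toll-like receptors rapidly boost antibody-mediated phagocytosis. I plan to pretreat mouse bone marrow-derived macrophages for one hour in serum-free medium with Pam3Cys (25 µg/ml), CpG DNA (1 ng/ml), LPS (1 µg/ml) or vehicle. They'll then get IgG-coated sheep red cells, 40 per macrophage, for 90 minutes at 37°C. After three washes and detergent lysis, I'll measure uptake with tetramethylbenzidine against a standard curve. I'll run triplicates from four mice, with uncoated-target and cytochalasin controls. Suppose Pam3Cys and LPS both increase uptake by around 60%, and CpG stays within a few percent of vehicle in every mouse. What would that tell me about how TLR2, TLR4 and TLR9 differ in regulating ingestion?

I first ask whether each agonist would actually engage its receptor. Pam3Cys and LPS are at generous doses and act at the cell surface. CpG must be endocytosed to reach TLR9, and standard protocols rely on nuclease-resistant oligonucleotides at roughly 1 µg/ml or more. For a typical 20-mer, 1 ng/ml is about 0.15 nM, around a thousandfold lower. Even with a suitable mouse sequence, I would expect essentially no activation, and four consistent mice would merely repeat the underdosing. Endosomal delivery also takes time, although two and a half hours in total should permit signalling at a proper dose.

I also wonder about bound red cells contributing haemoglobin, but treatment-matched cytochalasin controls should account for most of that.

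So I would conclude that TLR2 and TLR4 agonists rapidly increase antibody-mediated uptake by about 60%, while TLR9 remains effectively untested. The flat CpG result would not show that the receptors differ. I would check whether the intended unit was µg/ml, then titrate a mouse-active phosphorothioate CpG such as ODN 1826 over roughly 0.1–10 µg/ml alongside a non-CpG control, confirming activation by p38 phosphorylation or TNF in the same conditions. Only unchanged uptake despite clear signalling would support a difference.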